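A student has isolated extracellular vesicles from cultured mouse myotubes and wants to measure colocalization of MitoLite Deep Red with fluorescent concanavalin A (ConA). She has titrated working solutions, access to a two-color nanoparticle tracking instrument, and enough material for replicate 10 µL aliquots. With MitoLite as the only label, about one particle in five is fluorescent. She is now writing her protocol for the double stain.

Let MitoLite incubate with the vesicles before ConA goes in.

**Question 1. Why does she need this delay when the dyes have different targets?**

Labels can interfere without sharing a target. Adding this pair together can take her MitoLite fraction from a fifth to almost nothing, concealing double positives and possibly distorting the ConA reading too. The cause has not been established.

**Question 2. What should her protocol say?**

Each aliquot receives 1 µL of MitoLite and rests in darkness at room temperature. After roughly an hour, a provisional choice, it receives 1 µL of ConA with no intervening wash. About two hours from the start, she tops it up to 1 mL with PBS and reads scatter and both fluorescence channels.

**Question 3. How will she know it worked?**

Support for the procedure is limited, so she needs her own single stains with equal volumes, dye concentrations and exposure times. For each dye, she calculates retention as (fluorescent/scatter concentration with both dyes) ÷ (fluorescent/scatter concentration with that dye alone). She can hope to keep about two thirds or more in each channel. A shortfall larger than replicate variation is a reason to try a longer MitoLite incubation or less ConA.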